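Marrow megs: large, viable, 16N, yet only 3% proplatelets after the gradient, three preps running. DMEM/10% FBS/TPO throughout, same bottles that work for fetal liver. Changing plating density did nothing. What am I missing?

Most likely you are missing conditions that suit marrow. Adult mouse megakaryocytes often become large and polyploid in DMEM, serum and TPO yet make far fewer proplatelets than fetal liver cells, so your bottles are probably fine. I would try two changes: adding hirudin, and removing serum for the final plating.

In serum, marrow cells usually need hirudin, at 100 U/ml from the start of culture and after the gradient. An established recipe uses it with lineage-depleted marrow, 10% FBS and 50 ng/ml TPO, with proplatelets appearing around day 4.

For the second change, mature the cells in serum, then wash gently straight after the gradient and plate in warm, serum-free DMEM with the same TPO. This can increase proplatelets within 24 hours even without hirudin, apparently by holding cells in G1, the phase in which they extend. It doesn't work in every lab, so compare it with serum, checking viability and absolute counts because losing round cells inflates the percentage. Also try a surface coated with 100 micrograms/ml fibrinogen.

Timing is the next suspect. Marrow cells need not follow your fetal liver schedule, and 16N does not guarantee mature cytoplasm. Score at 6, 24 and 48 hours after enrichment, and compare gradients run on days 3 and 4. A late gradient can discard your best cells, because those already bearing proplatelets tend to remain in the upper layers.

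Handling is less likely if fetal liver cells tolerate the same gradient, but use warm solutions, wide-bore tips and spins of 100 to 200 g, and score live in undisturbed wells.

To separate these in one prep, culture half with hirudin and half without, keeping a well of each that never sees the gradient. Plate the enriched cells with or without serum, on plastic or fibrinogen. Rescue by any of those changes points to culture conditions, while a late rise points to timing. If untouched wells do better, enrich earlier or skip the gradient.

Should everything stay near 3%, switch to marrow explants. Gently flush out intact femoral marrow, cut 0.5 mm slices and keep them at 37°C in a chamber of Tyrode's buffer with 5% mouse serum. Megakaryocytes emerge at the edges and extend proplatelets within about six hours, which works well for comparing genotypes or drugs.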